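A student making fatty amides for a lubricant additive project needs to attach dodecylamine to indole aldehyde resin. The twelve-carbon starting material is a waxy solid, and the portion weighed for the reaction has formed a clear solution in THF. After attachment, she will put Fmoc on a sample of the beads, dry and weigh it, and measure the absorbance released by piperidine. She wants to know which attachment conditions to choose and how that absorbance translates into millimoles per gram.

Most chemists would first try reductive amination in THF/trimethyl orthoformate, and following the signal back to its source shows that they would be right.

Each chromophore represents one bound amine. Each bound amine comes from an imine, whose formation requires dissolved amine and is favored by removing water. Unprotected ω-amino acids fail the solubility requirement, which is why they need 3:2 acetic acid/methanol, best dried with 3 Å sieves. Her dodecylamine has no carboxyl group and has already dissolved.

She should therefore shake the resin overnight with 5 equivalents of amine in 1:1 THF/orthoformate, then reduce for several hours with 5 equivalents each of NaBH3CN and acetic acid. This requires venting in a hood and cyanide waste collection. Washing, Fmoc protection, further washing and drying prepare the sample.

At 301 nm and a 1 cm path, Beer's law gives concentration in mmol/L as A/7.8. Multiplying by volume V in mL and dilution factor D gives micromoles. Dividing by sample mass m in mg gives loading = AVD/(7.8m) in mmol/g.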